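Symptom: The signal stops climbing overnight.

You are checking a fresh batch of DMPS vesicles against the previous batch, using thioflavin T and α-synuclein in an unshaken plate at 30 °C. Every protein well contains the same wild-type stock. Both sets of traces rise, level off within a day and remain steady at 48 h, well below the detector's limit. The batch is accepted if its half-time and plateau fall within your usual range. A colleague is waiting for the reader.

End the run and assess the vesicles by your normal criteria. Levelling off within a day is the expected behaviour of this protein.

An early plateau is misleading when a plate compares slow variants such as G51D or E46K. These can lie quiet or climb in stages for hundreds of hours and then greatly exceed wild type, so they need 400–600 h. Your plate contains only wild type, and the rise that your acceptance test uses is already recorded.

1. Subtract the matching blank of vesicles and dye from each trace.
2. Take the plateau as the median of the final 12 h.
3. Find the half-time, when the signal crosses the starting value plus half of the total rise.
4. Average the replicates for each batch, and confirm that the previous batch behaves as it normally does.
5. Accept the new batch if both values lie within your established range.

Log the result as a 48 h wild-type fluorescence check, and hand the reader to your colleague.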